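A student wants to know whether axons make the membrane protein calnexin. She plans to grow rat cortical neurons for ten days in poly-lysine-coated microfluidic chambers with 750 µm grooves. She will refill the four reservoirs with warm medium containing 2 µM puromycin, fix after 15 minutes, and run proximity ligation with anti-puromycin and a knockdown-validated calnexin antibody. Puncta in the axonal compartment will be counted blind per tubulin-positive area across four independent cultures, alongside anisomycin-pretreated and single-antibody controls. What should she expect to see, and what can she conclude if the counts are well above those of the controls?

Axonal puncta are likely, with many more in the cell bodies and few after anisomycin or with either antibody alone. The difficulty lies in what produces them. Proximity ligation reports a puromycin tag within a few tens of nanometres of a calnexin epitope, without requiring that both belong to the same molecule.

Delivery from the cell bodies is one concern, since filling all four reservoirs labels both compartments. Could the fastest available route cover the distance in time? Crossing 750 µm in 900 seconds takes about 0.83 µm per second, and fast axonal transport can run several times quicker. Cell bodies also make far more protein than axons, so even a small exported fraction could matter. Anisomycin silences both compartments and cannot say which supplied the signal.

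Counts well above the controls would therefore show newly made protein, calnexin or something very close to it, present in axons, with its origin unresolved.

To test local synthesis, she should add puromycin only to the axonal side, keeping its volume lower so that flow opposes leakage, and confirm that the cell bodies stay unlabelled. Sister chambers given the same pulse only on the somatic side will measure how much signal crosses. Axon-only counts above the anisomycin background, with blank cell bodies, would support synthesis in axons, more strongly if they also exceed that crossover. Whether the tagged chain is calnexin itself would remain a separate question.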